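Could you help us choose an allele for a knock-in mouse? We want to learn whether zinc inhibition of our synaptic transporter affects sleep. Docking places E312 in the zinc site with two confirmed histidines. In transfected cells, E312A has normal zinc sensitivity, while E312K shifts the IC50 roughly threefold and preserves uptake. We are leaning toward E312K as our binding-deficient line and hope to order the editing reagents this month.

Hold the order, because E312 may not bind zinc at all. The alanine result says that inhibition does not need this side chain. An introduced lysine can shift potency from outside the site, so you could breed mice whose zinc site remains intact. Normal sleep would then tell you little.

1. Reopen the docking assignment. Inspect other conformations and any zinc-bound structures for alternative ligands.

2. Make alanine mutants of those candidates and of each confirmed histidine. Retain constructs with near-normal uptake and surface expression.

3. Measure them beside wild type from submicromolar to millimolar zinc, using an essential histidine mutant to define background.

4. Fit relative uptake to f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2), and compare with one component. K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity share.

5. Choose an allele that transports normally but shows only background inhibition.

Experience varies between labs, and real ligands are sometimes dispensable, so check E312 against structural evidence before either naming or excluding it.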